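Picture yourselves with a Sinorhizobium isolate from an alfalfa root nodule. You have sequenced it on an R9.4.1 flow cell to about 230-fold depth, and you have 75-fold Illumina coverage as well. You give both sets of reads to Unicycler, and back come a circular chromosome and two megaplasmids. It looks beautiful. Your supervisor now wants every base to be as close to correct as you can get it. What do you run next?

You run medaka, with the noisy reads. I know that sounds backwards. Your draft probably has only tens of errors, and afterwards it may have thousands. But ask which errors can be fixed. Go straight to short-read polishing and you keep a few dozen, probably because many are in repeats, where a short read could belong to any copy. Long reads can repair those. What medaka adds is mostly miscounted homopolymers, and Illumina reads are very good at those.

So here is the recipe. Look up your basecaller, pick the matching model, and run medaka once. You may do four rounds of Racon beforehand, though it barely helps. Don't run Racon afterwards. Then run NextPolish with your short reads. One round often does it, but use four. Now you can expect an error count in single figures.

Whatever you do, don't stop halfway, and don't throw out the medaka assembly because it scores badly. Choose the last tool carefully, too. Four rounds of POLCA will serve about as well, while Pilon, and especially ntEdit, can turn your gain into a loss. So can thin or patchy Illumina coverage. Polypolish is worth considering as the finisher if you only care about substitutions, but don't bother adding it after NextPolish.

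Will this hold for your nodule isolate? The evidence comes from one other species, so check. Finish the genome with and without medaka. If you have a HiFi reference, mask wherever depth is under 40, mapping quality is under 40, or a second allele reaches at least 40% of the first. Align with MUMmer, tally substitutions and indels separately, and multiply each tally by assembly length over aligned length. A gap of two or three errors means little. If you have no reference, open both read alignments wherever your two versions differ, particularly at repeats and homopolymers, and see which version the reads support.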